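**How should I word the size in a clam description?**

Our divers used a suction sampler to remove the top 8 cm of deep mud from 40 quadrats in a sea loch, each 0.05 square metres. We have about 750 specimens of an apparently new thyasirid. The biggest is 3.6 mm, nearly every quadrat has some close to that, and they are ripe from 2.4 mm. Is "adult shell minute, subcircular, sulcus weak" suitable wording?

**Best answer**

That wording claims more than you know. Clams can go on growing and changing shape after they first breed, and your sampler would miss deeper animals in every quadrat alike. I would work through these steps, of which the second matters most.

1. Make a table of shell lengths for each gear, with penetration, depth sieved and area covered.

2. Get material from deep, bulky samples. Ask museums for local trawl or dredge catches that came up loaded with mud, and inspect large thyasirids shelved as other species. If your divers can excavate broad areas to well below 20 cm, sieve the layers separately. More shallow quadrats will add little.

3. Calculate what your empty result allows. The 95% upper density limit is about three divided by the area searched. Your 2 square metres leave room for 1.5 large clams per square metre. Clumping loosens that bound, and it tells you nothing below 8 cm.

4. Line up the shells by size and graph their proportions against length. Smaller thyasirids can be rounder, with a weaker lunule, sulcus and sculpture and less lobed lateral pouches, which can suggest the wrong genus. If your biggest shells are still changing, their form should not be considered final.

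5. Connect any large specimens to your small ones using DNA or the size and sculpture of the prodissoconch, which later growth does not alter.

6. State maximum and ripe sizes separately. If step 2 proves impossible, use: "Examined shells reach 3.6 mm and are ripe from 2.4 mm. Suction sampling may have missed larger individuals, leaving full-grown size and form unconfirmed."

Don't scale your maximum up by a guessed factor. This caution comes from a handful of field observations, and burial depth, rarity and patchiness are untested explanations. Many thyasirids really are tiny, and if deep bulk samples also stop near 3.6 mm, you have good grounds for saying yours is.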